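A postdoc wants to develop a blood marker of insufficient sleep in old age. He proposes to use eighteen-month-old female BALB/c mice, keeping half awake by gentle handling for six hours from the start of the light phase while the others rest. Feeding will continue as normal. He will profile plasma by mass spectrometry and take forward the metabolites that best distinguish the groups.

As designed, this could yield a marker of fasting or of a recent meal. Young C57BL/6J males can end such a morning around 5% lighter than usual, with food at hand and little added eating. That evidence comes from one laboratory, and others get different outcomes, including more than doubled intake. Old females need their own check.

He should first track spillage-corrected intake and closing weight over two baseline mornings and a trial deprivation, with resting controls throughout. Increased eating means matching rations and weighing again. Reduced weight means trying an additional resting group, fasted to lose as much, with sleep recorded. Blood must be drawn before rebound feeding.

Unreplaced energy spent on waking is the likely reason for the weight loss, but how much is simply water and gut contents remains open. This affects interpretation more than design: equally light mice may differ in energy balance, and the fasted control is not a proven way to isolate sleep. He should run the pilot, then favour metabolites that the feeding controls don't explain, treating them as candidates that may also reflect handling stress.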